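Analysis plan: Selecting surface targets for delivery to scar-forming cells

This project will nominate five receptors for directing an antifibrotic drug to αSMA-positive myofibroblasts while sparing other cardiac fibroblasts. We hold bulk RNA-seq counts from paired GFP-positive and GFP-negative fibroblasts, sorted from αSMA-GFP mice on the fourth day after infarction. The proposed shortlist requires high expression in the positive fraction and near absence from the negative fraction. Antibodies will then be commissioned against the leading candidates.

The day 4 harvest undermines the near-absence filter. Although green cells are mostly genuine then, roughly 80% of αSMA-positive cells lack GFP, so good targets will appear in both fractions and be rejected. Because evidence for that estimate is thin, we will first co-stain GFP and αSMA in matched hearts. If agreement is poor, we will sort new day 4 fibroblasts by αSMA antibody after RNA-preserving fixation, excluding green cells from the negatives, and rank receptors from those libraries. The existing counts compare reporter-positive cells with a mixture and will not eliminate any candidate.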